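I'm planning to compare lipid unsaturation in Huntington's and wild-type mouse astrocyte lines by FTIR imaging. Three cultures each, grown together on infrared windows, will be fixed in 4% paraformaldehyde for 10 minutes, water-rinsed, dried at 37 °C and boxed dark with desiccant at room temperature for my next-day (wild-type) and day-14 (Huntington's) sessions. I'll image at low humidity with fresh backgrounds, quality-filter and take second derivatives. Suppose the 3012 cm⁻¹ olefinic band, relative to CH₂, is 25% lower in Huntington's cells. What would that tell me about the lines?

The band at 3012 cm⁻¹ comes from C–H stretching at cis double bonds, so a 25% drop relative to CH₂ would ordinarily suggest that the Huntington's cells have less unsaturated lipid, perhaps through altered metabolism or oxidative stress.

But your wild-type cells will have been stored for one day and your Huntington's cells for fourteen. Could that gap produce a difference this large? A dried monolayer is very thin and fully exposed to air, and its polyunsaturated chains, which contribute heavily to this band, oxidise over days to weeks at room temperature. Darkness prevents photo-oxidation, but autoxidation continues. Desiccant doesn't remove oxygen, and paraformaldehyde mainly crosslinks proteins, leaving the double bonds unprotected.

Oxidation removes olefinic signal much faster than CH₂ signal, so it lowers your ratio, and the extra exposure falls entirely on the Huntington's samples. It could plausibly account for the whole 25%. Fresh backgrounds, quality filtering and second derivatives can't correct a real chemical change, and the three cultures could agree closely because they all aged together. You might see extra carbonyl absorption around 1740 cm⁻¹, but that wouldn't establish whether oxidation happened in the living cells or in the box.

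I'd image both lines in the next-day session, alternating between them. If you need both dates, prepare fresh cultures of both lines for each, keeping the time from drying to imaging the same. Reimaging the wild-type windows on day 14 would also show how much signal storage alone removes.

As planned, the result wouldn't tell you whether the lines differ in unsaturation, because even identical lines would be expected to give a lower ratio on day 14.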